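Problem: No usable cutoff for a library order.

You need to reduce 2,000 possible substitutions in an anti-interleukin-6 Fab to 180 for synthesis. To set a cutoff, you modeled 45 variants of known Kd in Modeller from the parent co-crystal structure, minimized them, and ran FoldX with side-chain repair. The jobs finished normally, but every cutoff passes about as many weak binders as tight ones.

Rebuild the measured variants with Rosetta before setting a cutoff or dropping FoldX. Your calibration tested Modeller and FoldX together. Repair leaves the backbone unchanged, minimization is local, and averaging preserves errors shared by all models. Changing builders can as much as double the correlation, although the evidence is narrow, so check it on your Fab.

1. Make about 20 models per variant, parent included, in each builder, with identical template and minimization.
2. Run FoldX, a statistical potential and MM-GBSA, each with its own preparation.
3. Correlate each variant's mean score with ΔG = RT ln Kd, one antigen at a time. Add models if the correlation is still rising with the number averaged.
4. Compare builder–score pairs by bootstrapping over variants, and confirm the leader on variants withheld from that comparison.

Set the cutoff and process all 2,000 candidates with that same pair. Fill the order with varied positions and chemistries, because even a correlation near 0.6 leaves many individual predictions wrong.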